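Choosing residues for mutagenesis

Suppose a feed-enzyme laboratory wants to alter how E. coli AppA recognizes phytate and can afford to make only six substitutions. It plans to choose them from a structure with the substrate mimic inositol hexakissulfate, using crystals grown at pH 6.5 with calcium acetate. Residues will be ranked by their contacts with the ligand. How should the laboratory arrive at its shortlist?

Most workers would begin by adding the mimic to mother liquor, and then turn to cocrystallization. With AppA, both leave no ligand density from which to rank residues. Poor binding at the growth pH is the probable cause: inhibition is some hundredfold weaker in acetate at pH 5.5 than in glycine at pH 3.0.

The shortlist therefore depends on moving the grown crystals to a pH at which the inhibitor is potent. One workable bath contains 0.6 M glycine pH 3.0, 9 mM inhibitor, and 20% each of PEG 3350 and glycerol. Calcium acetate is left out because it might tie up the ligand. Allow 10–25 minutes at 16 °C, then cryoprotect with 22% PEG 3350 and 30% glycerol, holding everything else constant.

Contacts also depend on a correct pose. Require omit density for the complete molecule, and orient it by its axial sulfate. An isolated tetrahedral peak points to free phosphate or sulfate. Choose the six substitutions from the acid-soaked complex once its ligand is clearly oriented.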